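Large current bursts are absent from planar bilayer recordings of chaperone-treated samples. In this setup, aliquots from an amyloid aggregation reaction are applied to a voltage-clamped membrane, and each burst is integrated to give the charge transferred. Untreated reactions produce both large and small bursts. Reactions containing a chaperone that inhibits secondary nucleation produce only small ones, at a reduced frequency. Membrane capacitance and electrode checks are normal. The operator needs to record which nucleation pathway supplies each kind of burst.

Suspect that the chaperone silences oligomers that have already formed. A bilayer reports only conducting species, so lost activity looks just like lost production. Fibril-surface blockade should preserve primary nucleation, and the most sensitive population may be a neutralised primary product. Give most weight to steps 3 to 5.

1. Collect aliquots from early lag to plateau at several monomer concentrations, measuring fibril mass in parallel. Compare treated and untreated reactions at their respective half-times.

2. Build normalised charge histograms A and B from times when each burst class dominates. Fit H(n,t) = a(t)A(n) + b(t)B(n), where n is ions per burst and a and b are counts in equal recording periods. Inspect residuals, and check that the shapes survive dilution until bursts rarely overlap.

3. Plot both counts against fibril mass M. Fit all concentrations together to dO/dt = k₁m^p + k₂m^q·M − k₃O. Here O is oligomer abundance, m is free monomer, p and q are reaction orders, and the terms describe primary formation, secondary formation and loss. Constrain m and M with the fibril curves. An early excess over a secondary-dominated fit suggests primary formation.

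4. Run a reaction with about 2% seeds and verify that little lag remains. Secondary products should dominate its recordings.

5. Test a secondary-nucleation inhibitor of unrelated chemistry. It should reduce secondary products and spare primary ones.

6. Treat preformed aggregates containing both classes with the original chaperone, then recount each. Selective loss supports neutralisation without establishing binding or disassembly.

Enter a pathway only when the results agree. Otherwise, record that large bursts were abolished and their source is unknown. This reasoning rests on Aβ42 in synthetic vesicles, so validate it on your bilayers, including inhibitor-only blanks. Nonconducting oligomers remain invisible, and minor contributions from other routes remain possible.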